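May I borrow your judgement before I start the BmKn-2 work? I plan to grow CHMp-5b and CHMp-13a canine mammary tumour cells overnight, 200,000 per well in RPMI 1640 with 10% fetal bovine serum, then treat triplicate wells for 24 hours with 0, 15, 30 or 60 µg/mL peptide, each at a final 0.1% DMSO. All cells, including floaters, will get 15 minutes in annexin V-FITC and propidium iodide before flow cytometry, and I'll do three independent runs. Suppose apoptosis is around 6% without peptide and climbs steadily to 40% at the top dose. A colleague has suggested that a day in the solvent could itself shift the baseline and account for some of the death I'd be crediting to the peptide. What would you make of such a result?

Let's put the solvent and peptide side by side. DMSO at 0.1% is about 14 mM, and most tumour lines need roughly five to ten times that before a day's exposure causes trouble. More importantly, our zero-peptide wells contain it too, so whatever it kills is already inside the 6%. Even if it caused that entire baseline, we would still have 34 percentage points to explain, rising with peptide while DMSO stays constant. It would have to sensitise the cells strongly to the peptide, which is unlikely at this concentration.

Does anything run out? BmKn-2 is roughly 1.45 kDa, so our doses are about 10, 20 and 40 µM. Assuming a millilitre per well, the top dose supplies around 10¹¹ molecules per seeded cell, against a few billion plasma membrane lipids. Serum binding and proteolysis will reduce that excess, but they would weaken the apparent potency rather than create a response. Nutrients should last at this cell number, and the healthy control would bear that out.

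Now let's compare speeds. An amphipathic, cationic peptide can puncture membranes within minutes, whereas apoptosis takes hours. By 24 hours, either route can give cells positive for both annexin V and propidium iodide. That affects what we call the death if most of the increase is double-positive, so we should report the annexin-positive, PI-negative fraction separately. Collecting the floaters already protects us against losing much of the dying population.

We would read this as dose-dependent, peptide-induced death, about 34 percentage points above vehicle at 60 µg/mL, and consistent with apoptosis if the annexin-only population rises too. Your matched DMSO control answers your colleague's concern, and you can go ahead as planned.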